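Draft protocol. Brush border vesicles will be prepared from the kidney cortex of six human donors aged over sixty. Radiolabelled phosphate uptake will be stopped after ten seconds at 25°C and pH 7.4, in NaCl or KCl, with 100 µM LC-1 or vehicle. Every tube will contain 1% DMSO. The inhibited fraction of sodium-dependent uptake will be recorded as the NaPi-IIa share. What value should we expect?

Comments. Most readers will worry about DMSO disturbing the membranes, but it is matched in all tubes and cannot explain a difference between them.

My concern is that one drug's effect is being equated with one process. If a treatment also suppresses something else that feeds the signal, both losses appear under a single name. Endocytosis inhibitors show this pattern: for unknown reasons, they can reduce the attachment of DNA particles to cells, so the fall in internal signal can exaggerate the block of entry.

Here the additional contributors are NaPi-IIb and NaPi-IIc, the other SLC34 transporters. Expect about 70–80% inhibition, although NaPi-IIa carries only around 40% at this age. You would report a minority carrier as handling most of the uptake.

LC-1 blocks all three proteins, adding roughly 20–40 percentage points to the human NaPi-IIa estimate. Please revise as follows.

1. Add a parallel arm with the selective inhibitor BAY-767, in triplicate in both salts.
2. Titrate both drugs from 1 nM to their solubility limit of 100 µM, looking for plateaus.
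3. Subtract KCl uptake to obtain V for vehicle, S for BAY-767 and P for LC-1.
4. Report (V − S)/V as NaPi-IIa, (S − P)/V as NaPi-IIb/c, and P/V as non-SLC34 transport.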